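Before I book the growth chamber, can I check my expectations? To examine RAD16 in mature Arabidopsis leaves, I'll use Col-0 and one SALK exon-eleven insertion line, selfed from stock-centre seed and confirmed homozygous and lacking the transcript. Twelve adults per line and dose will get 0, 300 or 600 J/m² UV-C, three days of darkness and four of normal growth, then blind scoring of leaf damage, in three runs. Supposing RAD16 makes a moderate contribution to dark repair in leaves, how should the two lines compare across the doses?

The dark period is what lets this comparison work. Photolyases need blue or UV-A light, so for three days the plants must rely on excision repair, and a line that removes lesions more slowly suffers blocked transcription for longer. The four days in light then let that injury show as yellowing and necrosis. Returning light can repair leftover lesions, but it won't rescue cells already committed to dying.

One risk is that the doses miss the useful range. To hide a moderate defect, both would have to leave the mutant unharmed or devastate Col-0. That seems unlikely, since several hundred J/m² is a reasonable range for partial injury in adult rosettes, where UV-C penetrates poorly and leaves shade one another. Darkness itself could also cause yellowing, but three days does little to intact plants, and your unirradiated groups will reveal any difference between the lines.

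The other consideration is that SALK lines can carry additional insertions or rearrangements, which selfing and checking the transcript don't exclude. To change your expected result, one would have to affect UV tolerance about as much as RAD16 does. That is unlikely for any given line, although you would want a second allele or complementation before firmly assigning the phenotype to the gene.

On your supposition, expect both lines to look similarly healthy at 0 J/m², with damage rising with dose in both and the mutant moderately worse after irradiation. That should appear as a greater share of yellow or brown leaves, with overlap between individual plants, and fall well short of the collapse expected from losing a core repair nuclease. The gap will probably be clearer at 600 J/m² if 300 barely marks the plants, or at 300 if 600 damages most exposed leaves. I would book the chamber.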